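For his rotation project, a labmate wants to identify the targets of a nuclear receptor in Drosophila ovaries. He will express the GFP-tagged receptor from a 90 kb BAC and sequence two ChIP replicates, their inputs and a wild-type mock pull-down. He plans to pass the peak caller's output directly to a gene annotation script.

The plan needs a count before annotation. Controls like his still leave roughly a quarter of fly Atf3 calls inside the region covered by that factor's BAC, and his clone may or may not behave similarly.

He should compare the number of peaks in his 90 kb with the 90 kb on either side, and with total peaks × 90 kb / mappable genome size in kb. If the numbers are comparable, he can annotate everything and mark the region. If the clone stands out, he should hold its peaks back, say so, and annotate only those with extra backing, such as the receptor's motif.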